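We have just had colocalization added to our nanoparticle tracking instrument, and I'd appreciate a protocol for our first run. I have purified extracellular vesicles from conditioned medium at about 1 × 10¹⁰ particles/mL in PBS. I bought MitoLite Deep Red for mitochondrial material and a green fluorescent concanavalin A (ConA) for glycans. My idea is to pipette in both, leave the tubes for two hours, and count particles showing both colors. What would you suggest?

Change one thing above all: let MitoLite label the vesicles before they see any ConA. With both present from the start, the red channel can be almost empty even when MitoLite alone stains plenty of particles. Separate targets are no protection. Blocked access and quenching are possible explanations, but neither is established.

Begin by titrating the dyes individually. You want concentrations below saturation that produce no particles in buffer with dye alone.

To stain, put 1 µL of MitoLite working solution into 10 µL of your suspension and keep it dark at room temperature. An hour is a sensible first guess. Then pipette in 1 µL of ConA working solution, with no wash, and carry on until roughly the two-hour mark. Top up to 1 mL with PBS and record scatter, red and green.

This advice rests on limited evidence without independent confirmation, so test it on one preparation first. Set up unstained, each dye alone, both together, and MitoLite-first tubes in replicate, keeping volumes, concentrations and exposure times as alike as you can. For each color, calculate:

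Retention = (fluorescent/scatter concentration with both dyes) / (fluorescent/scatter concentration with that dye alone).

With staggered addition, expect to keep roughly two thirds or more of the red positives and three quarters or more of the green. If a loss is bigger than your replicate variation, delay ConA further or use less. Look for aggregation too, by comparing scatter sizes and counts against the unstained tube.

Next, expose a stained aliquot to 0.5% NP-40 for 30 minutes before diluting. Double positives should disappear. Plenty of green signal may remain, so ConA alone cannot certify a vesicle. Its glycan binding doesn't demonstrate endoplasmic reticulum origin either.

Finally, give two overlap percentages, one out of red particles and one out of green, since they can be very different.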